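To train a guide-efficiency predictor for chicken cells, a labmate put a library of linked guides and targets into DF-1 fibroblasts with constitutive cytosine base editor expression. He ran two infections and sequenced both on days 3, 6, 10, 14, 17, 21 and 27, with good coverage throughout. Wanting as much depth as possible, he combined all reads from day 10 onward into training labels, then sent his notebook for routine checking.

The last two harvests need checking before they go in. Edits persist, yet their frequency can decline after roughly three weeks, perhaps through overgrowth of less active cells, which good coverage cannot stop. Those reads would make the labels lower and noisier.

Plot mean editing and agreement between infections by day. Expect days 10–17 to be high and mutually consistent, but confirm this, since chicken cells may differ. Keep days 21 and 27 only if both measures hold. Then rebuild each infection's labels as summed edited reads over summed total reads from the stable days.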